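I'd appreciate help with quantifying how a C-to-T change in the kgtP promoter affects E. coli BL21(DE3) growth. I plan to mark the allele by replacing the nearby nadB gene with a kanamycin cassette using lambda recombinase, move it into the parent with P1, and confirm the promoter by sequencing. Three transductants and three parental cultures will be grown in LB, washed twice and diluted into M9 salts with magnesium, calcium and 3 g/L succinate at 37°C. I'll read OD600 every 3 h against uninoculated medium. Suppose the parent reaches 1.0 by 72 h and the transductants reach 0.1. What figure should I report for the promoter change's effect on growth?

The gene you are replacing, nadB, encodes L-aspartate oxidase, the first enzyme of de novo NAD synthesis. Your transductants will need nicotinic acid or nicotinamide, which LB supplies and your M9 does not. A kanamycin cassette or transduction alone might alter lag modestly, but this deletion stops growth. After washing, the cells can manage only a few doublings on stored NAD, which could readily explain an OD600 of 0.1 with either promoter.

There is therefore no figure to report for the promoter change. The apparent 90% reduction compares an auxotroph with a prototroph, and could even hide a benefit from the mutation.

Move the marker to a neutral site or make the change scarlessly. Alternatively, keep these strains and add roughly 10 μM nicotinic acid to every culture. With either marker, compare sequenced sibling transductants carrying C or T, so that both groups share the cassette and its history. Then report the differences in lag and exponential growth rate, since a 72 h endpoint can conceal both.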